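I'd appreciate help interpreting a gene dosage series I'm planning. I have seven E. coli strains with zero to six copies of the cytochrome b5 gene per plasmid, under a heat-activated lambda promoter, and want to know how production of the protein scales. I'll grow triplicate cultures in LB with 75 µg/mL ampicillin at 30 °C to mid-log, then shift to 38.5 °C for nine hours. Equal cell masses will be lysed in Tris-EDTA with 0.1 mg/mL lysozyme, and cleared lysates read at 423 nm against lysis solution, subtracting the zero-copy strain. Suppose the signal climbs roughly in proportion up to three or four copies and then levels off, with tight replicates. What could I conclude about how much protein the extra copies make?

Absorbance at 423 nm comes from the heme bound to cytochrome b5, while the polypeptide alone is essentially invisible there. Extra gene copies can increase polypeptide synthesis, but every molecule still needs a heme made by the host. E. coli regulates that pathway tightly, and this medium has no added heme precursor. Cytochrome b5 can also accumulate as a soluble apoprotein, so synthesis need not stop when heme runs short.

The size of this effect could readily explain the whole curve. If production stayed proportional from four to six copies, only a third of the protein at six copies would need to lack heme to give a flat signal. That is entirely plausible after nine hours of strong induction. Limits on translation or plasmid maintenance could produce a true plateau, but the absorbance would look the same, and neither tight replicates nor subtraction of the zero-copy strain separates these cases.

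Oxidation state matters too. The reduced protein peaks near 423 nm and the oxidized protein near 413 nm, so air oxidation of lysates can substantially lower the reading. A similar oxidized fraction in all samples would merely rescale the curve, making this a less likely cause of the plateau, but it should be standardized.

The supported conclusion is therefore that soluble, heme-loaded cytochrome levels off at three or four copies. Total production may well keep rising, with the extra copies most likely yielding apoprotein. To establish how much, split each lysate, titrate one portion with hemin until the specific Soret signal stops increasing, and read both after dithionite reduction. Identically treated zero-copy lysate and full spectra will help correct for free hemin. SDS-PAGE or immunoblotting of whole cells and soluble fractions provides a heme-independent check. A rise restored by hemin would show heme limitation, whereas a plateau in whole-cell polypeptide would show a real limit on accumulation.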